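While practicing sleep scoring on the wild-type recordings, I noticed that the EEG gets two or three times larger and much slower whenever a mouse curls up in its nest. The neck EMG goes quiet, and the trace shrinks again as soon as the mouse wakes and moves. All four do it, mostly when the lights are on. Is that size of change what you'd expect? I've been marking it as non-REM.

Yes, a two- to threefold increase is what you'd expect, and non-REM is the right call. Cortical activity becomes synchronized, giving large slow waves, and mice do most of their sleeping with the lights on.

Keep scoring in fixed epochs of 4 or 10 seconds, giving each the state that fills most of it. Judge amplitude against each mouse's own waking trace, since it varies with electrode placement. Displaying delta power (0.5 to 4 Hz) alongside helps with transitions. Slow waves are usually largest early in the light period and shrink as sleep pressure falls.

The state to watch for next is REM. The EEG gets smaller again, but settles into regular theta at about 6 to 9 Hz while the EMG stays flat apart from twitches. It follows non-REM and usually lasts from tens of seconds to a couple of minutes. Quiet wake has a less regular EEG and more neck tone.

As a check on your scoring, expect roughly 50 to 60 percent non-REM and 5 to 10 percent REM during the light period. Save a few clear examples of each state per mouse to keep your calls consistent.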